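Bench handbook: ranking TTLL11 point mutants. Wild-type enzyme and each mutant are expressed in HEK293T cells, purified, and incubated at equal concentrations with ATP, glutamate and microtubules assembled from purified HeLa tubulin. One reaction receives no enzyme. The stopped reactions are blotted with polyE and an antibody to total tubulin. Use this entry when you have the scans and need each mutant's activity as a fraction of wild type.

1. Measure polyE across the whole tubulin region, because the substrate here is purified tubulin. In lysates of TTLL11-transfected HEK293T cells, an unidentified glutamylated protein between α- and β-tubulin makes binding-defective mutants look active. These reactions contain no lysate, so there is no such band to exclude.
2. Confirm that the signals lie within the linear range, then divide by total tubulin to obtain R, which corrects for loading.
3. Report (R_mutant − R_no-enzyme)/(R_wild-type − R_no-enzyme). The subtraction removes any glutamylation that the tubulin already carried.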